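Fluorescent capsule sugars are used to count B cells that recognise group B Streptococcus. Other B cells also pick them up, probably through sialic acid receptors, and pass the routine controls. The general point is that a cell can become positive by a route the assay never intended.

Exercise.

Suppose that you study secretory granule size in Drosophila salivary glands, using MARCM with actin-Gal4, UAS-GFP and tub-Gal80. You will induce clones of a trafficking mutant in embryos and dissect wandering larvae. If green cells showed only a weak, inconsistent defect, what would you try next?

Solution. Being positive is the sole test of identity here, so any second route to positivity mixes two populations. Cells expressing GFP despite Gal80 would match the unwanted B cells, and their normal granules would disguise a strong defect.

In ovarian follicle cells, this combination can leak from stage 6, probably because Gal4 exceeds what Gal80 can block. Clones there should be scored earlier or genotyped independently. In glands, leakage is only a possibility, so first examine matched larvae lacking FLP, at identical age, temperature and imaging settings. Then repeat using loss of ubiquitin-driven nuclear RFP, which should strengthen the defect if mislabelling was responsible. Since handling can erase markers in ovaries, dissect gently, fix before pipetting, and check clone-free glands for false negatives.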